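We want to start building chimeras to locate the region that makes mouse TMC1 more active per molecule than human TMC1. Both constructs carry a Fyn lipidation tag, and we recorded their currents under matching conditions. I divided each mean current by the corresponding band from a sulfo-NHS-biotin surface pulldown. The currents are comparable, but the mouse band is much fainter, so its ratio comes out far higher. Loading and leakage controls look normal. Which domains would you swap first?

Remeasure your denominator without lysine chemistry before swapping anything. Tagged mouse TMC1 biotinylates weakly even at the surface, whereas the human protein labels well, so your activity difference could be entirely artificial. Inaccessible lysines are the likely but untested cause. Your chimeras might simply map labeling efficiency.

Fuse mCherry to each C-terminus and coexpress EGFP-CAAX, including ER-retained versions of both orthologs. Collect confocal sections through clear cell edges, with blind selection and fixed acquisition and threshold rules. Calculate each cell's Manders coefficient as marker intensity where both channels pass threshold, divided by total above-threshold marker intensity. Expect roughly 0.5 for lipid-tagged TMC proteins and near zero without the tag. Average across independent transfections.

Confirm by blotting isolated plasma membranes, normalized to Na/K-ATPase, using the retained controls and an ER marker to judge contamination.

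If both methods show similar delivery, your reason for the chimeras disappears. Avoid dividing current by the coefficient, which resolves only large differences and cannot prove insertion. Keep TMIE matched too, since it raises current severalfold with little surface change.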